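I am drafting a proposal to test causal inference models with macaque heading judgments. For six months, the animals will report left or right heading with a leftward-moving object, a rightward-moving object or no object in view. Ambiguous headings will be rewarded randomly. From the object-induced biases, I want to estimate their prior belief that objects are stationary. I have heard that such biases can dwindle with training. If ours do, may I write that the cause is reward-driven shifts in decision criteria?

Call it the likeliest cause, with a real change in perceived heading as the runner-up. You can state outright that monkeys' measured illusions can decline, and that random rewards shrink the bias in simulated learners by moving context-specific criteria. Your model could misread such shifts as a changed belief about objects.

Track each object condition against no-object trials from the outset, correcting for stimulus settings. If the bias drops, jointly fit

Pr(right) = λ1 + (1 − λ1 − λ2)Φ((x − P − D)/S),

with heading x, cumulative normal Φ and common decision bias D. Lapses λ1 and λ2, noise S and perceptual bias P vary by condition, with P zero without an object. Begin boundaries at the means of moderately broad, informative priors, updating every trial once all combinations have appeared. Reward "right" above the posterior mean of P alone, and "left" below.

Run this against random rewards for about 30 sessions in new, matched, counterbalanced contexts, adopting it if it alone sustains the bias. It cannot uncover bias already masked.

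Write "probably criterion learning", and budget for an independent perceptual measure before interpreting any change in the fitted prior.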